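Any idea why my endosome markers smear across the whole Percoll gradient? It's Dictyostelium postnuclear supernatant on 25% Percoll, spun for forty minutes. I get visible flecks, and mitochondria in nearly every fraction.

Your organelles are most likely clumping. Visible flecks and mitochondria throughout suggest mixed aggregates, which band wherever their average density takes them. I'd check these in order:

1. Salt or divalent cations may be promoting aggregation, including through actomyosin. Dictyostelium endosomes can clump above roughly 25 mM monovalent ions, so leave out any bulk KCl. Homogenise in 0.21 to 0.25 M sucrose, 10 mM HEPES adjusted to pH 7.2 with Tris, and 1 mM EGTA with protease inhibitors, keeping the same concentrations in the gradient. That salt limit may not hold in every lab, so check for flecks in this buffer and your usual one at matched osmolarity.
2. DNA from broken nuclei may be gluing things together. Use fewer passes, stop at about 80% cell breakage, and clear twice at 1,000 g for five minutes.
3. The load may be too concentrated. Dilute it threefold, keep it to a tenth of the gradient volume, and load promptly without pelleting first.

To distinguish these, examine the supernatant under the microscope with DAPI. Stringy staining in the clumps indicates nuclear DNA, although small dots are just mitochondrial DNA. Treat an aliquot with DNase I at 50 µg/ml plus 2 mM magnesium, without chelator, and see whether they disperse. Clumps without strands point to buffer or concentration.

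If the flecks disappear but the smear remains, run density marker beads in a parallel tube. Percoll needs a fixed-angle or vertical rotor, typically at about 30,000 g. Mitochondria should then band tightly, though endosomes are naturally broader. If they still overlap, try iron-dextran loading and magnetic isolation.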